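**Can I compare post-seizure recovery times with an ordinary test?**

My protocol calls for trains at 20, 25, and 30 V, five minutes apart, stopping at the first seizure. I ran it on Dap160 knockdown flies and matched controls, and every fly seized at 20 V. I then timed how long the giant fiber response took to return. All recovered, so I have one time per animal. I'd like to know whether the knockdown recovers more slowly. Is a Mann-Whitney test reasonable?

**Accepted answer**

A quick verdict that your rising voltages biased the comparison would be wrong. That concern applies when flies receive subthreshold trains, which can apparently suppress later seizures more in one genotype than another. All of yours seized on their first train, so none had that exposure and none dropped out as a non-responder.

Go ahead with the Mann-Whitney test, treating each fly as one observation. Plot the individual times and report medians with interquartile ranges, describing the outcome as recovery from a seizure evoked at 20 V.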